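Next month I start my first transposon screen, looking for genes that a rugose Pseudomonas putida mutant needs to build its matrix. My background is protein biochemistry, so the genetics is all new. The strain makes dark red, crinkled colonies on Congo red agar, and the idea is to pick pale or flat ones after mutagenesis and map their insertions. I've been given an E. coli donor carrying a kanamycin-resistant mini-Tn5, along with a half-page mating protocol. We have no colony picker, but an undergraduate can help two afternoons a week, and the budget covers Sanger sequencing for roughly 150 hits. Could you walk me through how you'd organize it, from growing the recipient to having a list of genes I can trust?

Run a small pilot first. Streak the recipient from frozen stock and grow a separate crinkled colony for each mating at 30°C. Avoid extra passages, since matrix is costly and smooth suppressor mutants may spread within one overnight. Mate as directed, and select on Congo red agar with 50 micrograms/mL kanamycin plus donor counterselection, such as 25 micrograms/mL Irgasan. Neither parent alone should grow. Also plate mock-mated recipient without kanamycin to check your strain's stability, because spontaneous smooth variants will be your main false hits. If they're nearly as frequent as your candidates, try fresh colonies and shorter cultures before sequencing.

Then screen about 20,000 colonies from several independent matings, at 200 to 300 per plate. Have your undergraduate restreak and freeze candidates, setting aside poor growers. Map by arbitrary PCR and Sanger sequencing, reserving a third of the budget for repeats.

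Prioritize genes or operons with several different insertions. Trust them once a clean deletion in the rugose parent reproduces the phenotype and complementation restores it, since insertions can also disrupt downstream expression.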